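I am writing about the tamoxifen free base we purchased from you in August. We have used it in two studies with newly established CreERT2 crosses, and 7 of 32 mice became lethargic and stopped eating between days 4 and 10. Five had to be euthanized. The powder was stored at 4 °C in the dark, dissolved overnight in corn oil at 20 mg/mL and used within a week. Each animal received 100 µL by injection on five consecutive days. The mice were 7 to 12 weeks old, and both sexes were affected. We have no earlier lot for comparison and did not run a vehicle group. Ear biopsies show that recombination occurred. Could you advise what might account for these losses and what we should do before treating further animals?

I am sorry about these losses. Your preparation and regimen are standard, but losing five of 32 is not, so please pause dosing and compare the affected animals' genotypes and starting weights.

With two new crosses, my first suspicion is an effect of the deletion or of CreERT2 itself, which can damage marrow and gut. Illness confined to Cre-positive mice would support this, and treated Cre-only animals would separate the two. Fewer doses may help, although an essential gene may require a tissue-specific driver.

If Cre-negative mice also fell ill, consider tamoxifen toxicity or peritonitis. Your 2 mg dose is 67 mg/kg at 30 g but 111 mg/kg at 18 g, so losses among lighter mice favor toxicity. Abdominal exudate or adhesions suggest gut puncture or contaminated oil. Ask your veterinarian to review injection technique and necropsy any further cases, including gut, marrow and liver histology.

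Before resuming, pilot 75 mg/kg on three alternate days in fresh, sterile oil, with three or four mice each in experimental, Cre-only, Cre-negative and vehicle groups. Provide moist food, weigh daily for two weeks against agreed endpoints, and confirm recombination in your target tissue. If either allele leaves p53 primed for activation, intraperitoneal tamoxifen in oil may injure the gut in mutants alone, so compare it with subcutaneous injection at matched dose and recombination before calling the genotype lethal.

Recombination shows the material is active but does not establish purity. Please retain the powder and send us the lot number for review, especially if tamoxifen-treated Cre-negative mice sicken while vehicle controls stay well.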